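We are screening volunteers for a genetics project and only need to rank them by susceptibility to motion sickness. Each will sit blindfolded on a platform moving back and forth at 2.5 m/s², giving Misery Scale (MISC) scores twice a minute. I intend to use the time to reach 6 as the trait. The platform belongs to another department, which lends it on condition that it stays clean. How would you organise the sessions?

The usual approach is to run everyone to mild nausea and trust the operator to stop in time, but retching or vomiting can follow before the next rating is due. For a single exposure ending at 6, you would have to prepare for this in as many as one volunteer in four. Your ranking may not need nausea at all.

End each run at the first score of 4 or more, and have volunteers call out changes without waiting to be asked. Never carry on because someone's scores look settled.

For steadily rising responses, calculate final MISC divided by exposure time. Someone reaching 4 in ten minutes scores 0.4 per minute. Model fits to ratings up to 3 can also indicate susceptibility, while fits ending at 2 tell you little. Support for these early measures is limited, so check that rankings hold on a repeat visit.

Stopping at 4 is itself unproven. Tell the owners and volunteers that vomiting remains possible, cover the seat, and provide bags. Try the procedure on a small group first, and keep recording once the platform is still.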